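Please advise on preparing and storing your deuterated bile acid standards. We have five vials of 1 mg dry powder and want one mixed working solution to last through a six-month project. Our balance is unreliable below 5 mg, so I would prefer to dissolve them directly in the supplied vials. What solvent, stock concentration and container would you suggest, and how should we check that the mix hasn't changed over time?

Dissolving them in the vials is the right approach. Tap or spin the powder down, add 1.00 mL of LC-MS grade methanol for a nominal 1 mg/mL, then vortex and sonicate briefly. Check the vial capacity first, and use the certificate to correct for purity and salt form. Fills can be approximate, which is fine for internal standards provided calibrators and samples get the same mix.

Transfer the stocks to amber glass vials with PTFE-lined screw caps and store at minus 20. Combine 100 microlitres of each and make up to 10 mL with methanol, giving 10 micrograms/mL each. Split this into tightly capped aliquots, one per batch plus spares, and keep a few at minus 80 as references. Dilute on the day, typically to 20 to 100 ng/mL in your precipitation solvent.

Six months should be comfortable. Evaporation is the main risk, so mark the liquid levels and let vials reach room temperature before opening. Avoid storing in acidified methanol, which can form methyl esters.

Each month, compare a working aliquot with a reference aliquot in the same run, spiking both with the same unlabeled standards. Area ratios should agree within about 10%; otherwise, remake the mix from stock. Also inject the mix alone at the start to check for unlabeled bile acids.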